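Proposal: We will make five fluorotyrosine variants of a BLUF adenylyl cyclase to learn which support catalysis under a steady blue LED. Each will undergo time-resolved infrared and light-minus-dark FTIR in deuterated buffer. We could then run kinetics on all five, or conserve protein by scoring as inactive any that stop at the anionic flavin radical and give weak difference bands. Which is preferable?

Review: The second option infers sustained output from a response per pulse and a difference between states. Rare events can fill a long-lived state when the stimulus continues, and subtraction erases whatever was already switched on. Two such measurements can agree and both miss function.

Here, a yield too low to detect per flash might accumulate under the LED, while cyclase that is lit-like in darkness would cancel from the FTIR. You could therefore report a tolerated substitution as lethal to catalysis.

Those explanations are unproven, but a variant with this signature can retain nearly wild-type kcat/KM, so weak FTIR does not confirm inactivity. Assay all five under continuous light, coupling pyrophosphate release to NADH oxidation at 340 nm. Vary ATP, report kcat, KM and their ratio, and compare absolute dark rates with wild type. Also record visible spectra during illumination, where even a small flavin red shift hints at activity.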